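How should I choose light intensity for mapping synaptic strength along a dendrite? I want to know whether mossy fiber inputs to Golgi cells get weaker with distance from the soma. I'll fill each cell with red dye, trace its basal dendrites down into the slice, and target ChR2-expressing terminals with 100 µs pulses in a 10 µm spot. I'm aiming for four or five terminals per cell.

Best answer: You are comparing sites that will receive unequal effective stimuli, each delivered straight to the place where the response originates. If a barely activated site gives only part of its output, differences in ease of activation will pass for differences in strength.

Your distant terminals will tend to lie deeper and get less light. Near threshold, these terminals can give late, miniature-sized successes, roughly 40% of unitary amplitude, probably because they depolarize slowly and admit less calcium. One modest intensity could therefore invent a decline with distance. Setting every site to 50% failures could shrink them all and hide a real trend. Reports vary between labs, so see whether it happens in your slices.

Calibrate each terminal separately, as the energy needed can differ twentyfold. Work up from below threshold with 80–100 trials per level, detecting events for at least 10 ms. Pick the lowest energy at which both success amplitude and failure rate have leveled off, with latency around 1–2 ms and jitter around 0.1–0.2 ms. Go no higher, because excess light enlarges the activated area. At that energy, move the spot in 2 µm steps and make sure the response is gone within about one diameter. Plot only these plateau amplitudes against distance.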